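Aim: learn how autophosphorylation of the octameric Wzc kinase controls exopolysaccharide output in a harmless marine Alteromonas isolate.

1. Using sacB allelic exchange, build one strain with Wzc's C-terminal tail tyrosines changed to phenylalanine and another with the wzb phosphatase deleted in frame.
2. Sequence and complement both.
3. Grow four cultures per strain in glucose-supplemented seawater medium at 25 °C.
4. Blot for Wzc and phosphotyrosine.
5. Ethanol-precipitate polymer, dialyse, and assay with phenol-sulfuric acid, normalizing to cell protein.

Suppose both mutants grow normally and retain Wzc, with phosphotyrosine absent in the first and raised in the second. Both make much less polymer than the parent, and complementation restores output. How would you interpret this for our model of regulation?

Normal growth, retained Wzc and complementation tie both defects to the intended mutations. The wzb deletion suggests that excess phosphorylation lowers output. Any claim that phosphorylation is also needed rests entirely on the phenylalanine strain, so what else has that strain lost?

It has lost the tyrosine hydroxyls. Wzc is an octamer whose tails are phosphorylated by neighbouring subunits, so an unmodified tyrosine can form part of the contact between them. Capping its hydroxyl with phosphate and removing it altogether could both weaken that contact. Your two mutants might therefore share one functional state despite opposite blots. Phosphorylation could simply inhibit production, and these results cannot distinguish that from cycling.

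Before changing the model, build a catalytically dead Wzc with its tail intact by replacing the Walker A lysine with alanine, and put the same allele into the wzb deletion. Blot and measure polymer as before. If the dead kinase sustains or raises output and rescues the deletion, conclude that phosphorylation is inhibitory. If output stays low with Wzc present, cycling remains possible but unproven.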